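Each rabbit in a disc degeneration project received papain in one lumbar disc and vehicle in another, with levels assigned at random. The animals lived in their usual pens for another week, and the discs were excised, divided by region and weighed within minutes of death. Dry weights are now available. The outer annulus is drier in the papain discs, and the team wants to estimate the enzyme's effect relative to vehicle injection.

A sample's water content is the sum of its native level, the effect of injection, any effect of the enzyme, and whatever it gains or loses after excision.

That last term matters when isolated discs swell freely in culture medium. Control outer annulus can take up water while papain-treated annulus stays near its fresh value, and day 0 discs are then needed to tell which group moved. Laboratories differ on this, so anyone culturing discs should check fresh tissue against their controls.

These discs, however, spent the week inside living rabbits and went straight to the balance. They had no opportunity to swell in medium. Native level and injection effect cancel on average between randomized discs, leaving the enzyme effect, so the ordinary comparison is right.

Calculate water (%) = 100 × (wet − dry)/wet. For each region, subtract the vehicle value from the papain value within each rabbit, and report the mean difference with a confidence interval adjusted for the number of regions. An interval wholly below zero shows that papain lowered hydration relative to vehicle.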